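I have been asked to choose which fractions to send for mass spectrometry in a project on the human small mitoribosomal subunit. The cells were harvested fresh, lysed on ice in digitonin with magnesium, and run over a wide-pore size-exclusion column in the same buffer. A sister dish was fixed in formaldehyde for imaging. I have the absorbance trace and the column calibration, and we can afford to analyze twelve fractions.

Is there any reason to expect these proteins at monomer size? That concern arises when fixed cells are extracted in SDS, where only covalent links hold subunits together and matrix complexes may have too few. Our column sample went into cold digitonin with magnesium, which normally preserves ribosomal subunits, and only the imaging dish saw formaldehyde. Crosslinking efficiency therefore has no bearing on this run.

I will predict elution from assembled size as usual, and send twelve fractions spanning the region around one megadalton and the earlier region where whole mitoribosomes should appear.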